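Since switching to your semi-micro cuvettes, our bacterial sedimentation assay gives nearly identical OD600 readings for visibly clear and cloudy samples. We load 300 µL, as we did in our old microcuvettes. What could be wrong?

Most likely, 300 µL is too little and the beam is passing above the liquid. Semi-micro cuvettes typically need about 1 to 1.5 mL, depending on your instrument's beam height.

To check, blank with 1.5 mL of buffer, then read the same cloudy suspension at 300 µL and 1.5 mL. If the reading jumps, step the volume down to find where it changes, and work comfortably above that. If it doesn't, check that the cuvette is fully seated, with its clear windows facing along the 10 mm light path.

If you can only spare 300 µL, add it to 900 µL of buffer and multiply the reading by four, provided the fill test shows 1.2 mL is enough. Otherwise, return to microcuvettes, which also suit very dilute samples better. Repeat the affected measurements, as they can't be corrected afterwards.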